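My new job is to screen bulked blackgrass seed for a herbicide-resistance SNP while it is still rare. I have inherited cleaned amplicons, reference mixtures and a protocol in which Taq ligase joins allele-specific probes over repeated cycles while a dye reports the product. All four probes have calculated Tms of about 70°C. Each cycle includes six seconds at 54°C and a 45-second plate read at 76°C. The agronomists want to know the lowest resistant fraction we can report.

Those 45 seconds bother me. Although 76°C is above the probe Tms, the enzyme is still active and probably seals briefly paired probes, making false product that amplifies. Even ten needless seconds might cost me threefold in sensitivity. I will find the briefest read that gives dependable fluorescence, and reorder one probe on each strand with a Tm near 66°C. Support for this is narrow, so I will compare old and new settings using the mixtures and about 25 susceptible samples. The reporting limit can wait until I have.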